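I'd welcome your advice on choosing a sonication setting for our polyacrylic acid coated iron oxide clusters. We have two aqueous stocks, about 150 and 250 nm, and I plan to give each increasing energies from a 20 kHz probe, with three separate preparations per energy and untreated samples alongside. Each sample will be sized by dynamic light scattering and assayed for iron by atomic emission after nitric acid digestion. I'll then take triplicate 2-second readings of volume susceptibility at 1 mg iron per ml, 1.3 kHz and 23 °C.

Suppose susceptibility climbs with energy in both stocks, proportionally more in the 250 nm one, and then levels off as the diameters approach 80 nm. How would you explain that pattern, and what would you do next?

Clusters can follow an alternating field by physically rotating, and their rotation time scales with volume. In water, the characteristic frequencies are roughly 30 Hz at 250 nm, 130 Hz at 150 nm and 900 Hz at 80 nm. Your starting clusters therefore lag badly at 1.3 kHz, whereas the fragments can contribute much more. Separating the cores may also weaken magnetic interactions that restrain their moments. The 250 nm stock starts further behind and has more to gain.

Settling or unequal iron could shift a volume reading, but even the larger clusters sink only about a tenth of a micrometre per second, which is negligible over your readings. You also compare samples at the same assayed iron concentration, so neither explains the trend.

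The pattern points to cluster break-up, levelling off as you reach units that the probe cannot readily divide. Choose the lowest energy on the plateau for both size and susceptibility in each stock, then confirm that those values hold over your intended storage time.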